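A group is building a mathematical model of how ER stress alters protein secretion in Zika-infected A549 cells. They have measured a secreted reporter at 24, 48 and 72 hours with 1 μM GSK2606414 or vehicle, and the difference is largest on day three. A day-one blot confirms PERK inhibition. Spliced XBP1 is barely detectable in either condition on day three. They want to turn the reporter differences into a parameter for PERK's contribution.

**Question 1. Can the day-three difference be entered as PERK's contribution?**

It cannot yet. One might expect IRE1α to hold steady or compensate, but in this system the drug partially reduces its phosphorylation at 48 and 72 hours while sparing it at 24. The parameter could thus absorb effects from two sensors. The XBP1 result offers no reassurance, because splicing, ATF4 and CHOP all subside while the sensors remain phosphorylated. These markers are informative only when infected vehicle controls show them.

**Question 2. What should the group measure before fitting?**

They need mock and infected lysates, with and without drug, from all three days, plus thapsigargin controls with and without drug. Above all, every harvest must be probed for phosphorylated and total IRE1α beside PERK and a loading control.

Disappearance of the slower PERK band establishes inhibition. Phosphorylated and total eIF2α show the consequence, although some phosphorylation will probably persist through other kinases. Treating ATF6 as unaffected requires a cleavage assay.

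For each day, they calculate R = phosphorylated signal / total protein, then percent inhibition = 100 × (1 − R with drug / R with vehicle). They apply a paired test to log ratios from at least three independent experiments and examine totals separately, since falling total IRE1α raises R.

**Question 3. How should the results shape the model?**

Days with PERK blocked and IRE1α unchanged best support a PERK parameter. For an affected day, they should titrate the drug and read both sensors, without counting on a selective dose. If none emerges, the term must describe a treatment affecting both sensors until PERK depletion or an unrelated inhibitor supports attribution. A day without a reporter difference may still conceal cooperation between arms.

The model should not assume that PERK regulates IRE1α. The sparse evidence neither distinguishes crosstalk from off-target action nor shows reduced IRE1α nuclease activity.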